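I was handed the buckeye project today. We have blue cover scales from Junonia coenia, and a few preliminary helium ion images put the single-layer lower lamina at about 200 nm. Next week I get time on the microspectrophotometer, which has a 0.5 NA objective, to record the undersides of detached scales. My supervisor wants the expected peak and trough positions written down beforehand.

First I need a firmer thickness. I'll tilt until the lamina's visible face flips from upper to lower, then take at least twelve readings across three cover scales.

If 200 nm holds, with n = 1.56, the peak is 2nd/1.5 = 416 nm and the trough is 2nd = 624 nm. Our objective shortens these by about 2.5%, giving 406 and 608 nm. I'll also average over my thickness readings.

It is tempting to stop there, but those numbers would probably be too blue. Measured lamina features tend to land 40–80 nm redward, as though the film were 20–25 nm thicker. That outweighs my other adjustments, so I'll add it and submit roughly 445–485 nm for the peak and 650–690 nm for the trough.

Could better imaging remove the gap? A 5° tilt hides only about 1 nm, and subtracting metal coating worsens the mismatch. The cause remains unknown.

Other labs have had mixed results, so I'll pair sections with spectra at several thicknesses, fit our own offset and test it on scales I've set aside. Erratic offsets or a wrong spectral shape would make me investigate.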